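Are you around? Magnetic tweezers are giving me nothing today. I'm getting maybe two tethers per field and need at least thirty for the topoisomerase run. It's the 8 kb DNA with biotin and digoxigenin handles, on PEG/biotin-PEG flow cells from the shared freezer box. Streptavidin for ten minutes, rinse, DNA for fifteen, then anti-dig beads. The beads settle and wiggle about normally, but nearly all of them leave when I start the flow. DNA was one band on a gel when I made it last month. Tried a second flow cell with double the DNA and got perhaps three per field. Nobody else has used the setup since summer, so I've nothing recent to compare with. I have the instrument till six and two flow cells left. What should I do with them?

My first suspect is the streptavidin or aged biotin-PEG, then the anti-dig beads, then poorly labelled handles, which a gel won't reveal. Before using either cell, spend half an hour on a pull-down. Mix about 50 ng of DNA separately with excess anti-dig and streptavidin beads, then run the supernatants beside the input.

- If both deplete it, suspect the surface. Try fresh streptavidin at 0.2 mg/mL for 20 minutes.
- If only streptavidin does, change the anti-dig beads. Continued failure implicates the dig handle.
- If streptavidin doesn't, borrow or remake the DNA.

In the first cell, give the DNA 30 minutes and the beads 15, with magnets fully retracted, then rinse very gently. If that fails, coat the last with anti-dig only if it has bare glass. Otherwise save it, and try anti-dig on nitrocellulose with streptavidin beads.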